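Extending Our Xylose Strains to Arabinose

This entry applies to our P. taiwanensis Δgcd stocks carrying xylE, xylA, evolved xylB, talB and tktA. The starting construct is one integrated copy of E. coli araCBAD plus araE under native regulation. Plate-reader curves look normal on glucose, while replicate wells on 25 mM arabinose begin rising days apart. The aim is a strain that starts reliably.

1. Rebuild the unevolved parent with araCBAD only, before raising expression. Existing uptake can suffice, and even one natively regulated araE copy can impair growth.
2. Compare independent clones of both designs on arabinose for up to a week. Glucose hides the defect, and other labs report mixed outcomes.
3. Retest colonies from separate late wells and sequence fast growers' cassettes. Recurring araE stops or frameshifts implicate the transporter.
4. Keep the rebuild if its lag and growth rate both match those isolates, because that shows the removal is sufficient.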